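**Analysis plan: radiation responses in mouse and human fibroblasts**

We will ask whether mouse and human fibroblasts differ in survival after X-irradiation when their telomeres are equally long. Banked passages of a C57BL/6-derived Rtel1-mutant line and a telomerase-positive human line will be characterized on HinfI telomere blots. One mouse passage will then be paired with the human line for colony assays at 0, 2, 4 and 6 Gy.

**Matching criterion.** Cultures will be paired on sequenced median repeat length. In mouse fibroblasts of this background, mean terminal restriction fragment (TRF) length exceeds that median by roughly 10 kb. Mouse cells can consequently match human cells on a blot while their repeats are very roughly 40% shorter. That figure rests on a single pairing of lines and will not serve as a conversion factor. A similar mismatch here, however, would confound species with telomere length.

**Measurements that determine the pairing**

1. We will use the blots to identify substantial shortening across mouse passages. Candidates will include passages whose fragments are well above the human ones in length.
2. We will extract 10–20 µg of high-molecular-weight DNA from each candidate and the human line, or 1–10 µg each if multiplexing.
3. Both species will undergo NanoTelSeq long-read sequencing, which also detects very short telomeres that pulsed-field gels miss.
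4. To limit truncation bias, we will sort reads from longest to shortest and retain those longer than the running median telomere length plus 100 nucleotides.
5. We will report medians as NanoTelSeq lengths, since the method's accuracy against standards of known size remains unsettled.

**Supporting check of the blots**

1. Equal amounts of HinfI-digested mouse DNA, spanning long to short telomeres, will be run on one pulsed-field gel.
2. Mean TRF length will be regressed on denatured telomeric signal. The zero-signal intercept estimates the offset, which we expect to be around 10–15 kb.
3. We will repeat the gel and examine the shortest sample by constant-field electrophoresis, rejecting the estimate if it varies widely or many short fragments were missed.

**Decision.** Subtracting the offset is unvalidated and can reduce short telomeres to nearly zero, so it will not determine the pairing. We will irradiate the passage whose sequenced median is closest to the human median. If none is close, we will report the comparison as unmatched for telomere length.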